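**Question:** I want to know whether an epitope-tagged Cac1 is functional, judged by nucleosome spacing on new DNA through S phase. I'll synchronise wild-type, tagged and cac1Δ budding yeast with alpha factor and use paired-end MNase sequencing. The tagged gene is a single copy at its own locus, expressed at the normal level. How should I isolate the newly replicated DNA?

**Best answer:** Overexpression could disguise a weak allele, but your normal expression level removes that concern. The harder issue is that you must apply one labelling treatment to living strains that may differ in tolerance, and a susceptible strain then reports its response to the treatment. In bacterial export assays, a zinc chase that a resistant strain handles can overload a sensitive one and slow the tracer loss being measured.

Your obvious choice, EdU, carries such a risk. At 50 μM it suits wild type but can provoke the checkpoint and severely hamper S phase in cac1Δ, on qualitative evidence and for unknown reasons. Your negative control could look too defective, flattering a partly functional tag.

Use a density shift for all three strains. Grow them to uniform labelling in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest, and release into light medium. Band the MNase fragments in CsCl (1.4 g per gram of Tris-EDTA), then sequence the replicated heavy-light and unreplicated heavy-heavy fractions. Before comparing spacing, confirm that early replicated reads spread similarly from origins in every strain.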